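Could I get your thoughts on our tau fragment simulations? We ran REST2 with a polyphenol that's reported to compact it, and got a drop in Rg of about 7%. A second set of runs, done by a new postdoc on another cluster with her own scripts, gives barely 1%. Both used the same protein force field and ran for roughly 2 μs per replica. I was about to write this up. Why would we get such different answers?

My best bets are different baselines in your scripts, or incomplete sampling, since 2 μs per replica can leave a disordered chain's Rg uncertain by several percent. I'd hold the write-up for now.

First, ask what each drop was measured against. Unbound frames can be more expanded than a separate apo run, so using them as the baseline could create a gap this large. Run both datasets through one script, using the unscaled ensemble and whole molecules, and compare bound, unbound and all frames with a matched apo run. Then compare absolute Rg values, block errors and round trips. Drift or overlapping errors would point to sampling.

If the gap survives, compare the actual run inputs. Differing apo values implicate the water model, salt or REST2 scaling, while differences only with polyphenol implicate its parameters, protonation or concentration. The cluster itself is unlikely to matter.

Finally, run three independent repeats per condition with one agreed setup, and report the mean change from apo and its spread, even if that includes zero.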